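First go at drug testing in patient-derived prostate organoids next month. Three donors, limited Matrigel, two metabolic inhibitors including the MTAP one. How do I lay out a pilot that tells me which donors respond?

I'd run each drug separately in 384-well plates, with four doses and an ATP endpoint after 14 days of treatment. Small volumes save Matrigel, and metabolic inhibitors often need several divisions to show an effect. Prostate cell lines can take about 12 days to respond to MTAP inhibition, so an earlier endpoint could miss responsive donors.

For each donor, use tenfold steps in triplicate, which takes 24 wells. For a potent MTAP inhibitor, try 10 nM to 10 µM with 20 µM MTA throughout, since the response often depends on how much MTA is supplied. Centre the other drug on its known cellular potency. Add six vehicle wells, six with MTA alone, and three each for top-dose MTAP inhibitor without MTA, 1 µM staurosporine and cell-free blanks. With three wells on a separate day 0 plate, that's 48 per donor. At 10 µL of 50 to 75% Matrigel per well, budget about 1.5 mL per run for all three donors, plus expansion.

Seed small, strained fragments, roughly 1,000 cells per well, using chilled tips, and add 40 µL of medium once set. Fill the surrounding wells with PBS. Allow three days' recovery with Y-27632, then dose, keeping DMSO constant and refreshing half the medium, with drug and MTA, every two days. Image at each feed and finish with CellTiter-Glo 3D. Check that organoid area agrees, because these drugs can change ATP per cell.

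Normalise the MTAP series to MTA alone and the other drug to vehicle, then compare area under the curve after correcting for growth from day 0. I'd provisionally call a response a dose-dependent growth reduction of at least 50% that repeats at a second passage. Organoids may be slower than cell lines, so check the images before lysing. If controls haven't doubled, or treated wells are only starting to fall behind, call that donor inconclusive and extend treatment. If material runs short, drop a dose before dropping the repeat.

Use this month to find a seeding density that keeps controls growing throughout, confirm MTAP expression and, for tumour samples, look for a known alteration from each patient. Benign cells often overgrow prostate cancer cultures, and you could otherwise end up ranking normal epithelium.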